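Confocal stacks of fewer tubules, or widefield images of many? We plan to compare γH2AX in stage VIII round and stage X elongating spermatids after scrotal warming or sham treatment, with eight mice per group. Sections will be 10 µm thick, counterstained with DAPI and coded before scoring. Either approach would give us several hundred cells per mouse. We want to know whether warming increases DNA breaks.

Sampling is the obvious concern, but with several hundred cells per mouse either way, your precision will probably depend more on the number of animals.

What separates the options is that your target has another structure lying directly over it. Any image that collapses depth adds the two together, and whatever label the upper one carries is credited to the lower.

In a spermatid, the acrosome covers part of the nucleus. Staining there would raise your damage score, and if warming changes acrosome shape, it could create a group difference or hide a real one.

Take the stacks, because anti-γH2AX may cross-react with the developing acrosome. That possibility is unconfirmed, and labs disagree about whether round spermatids show such signal at all. Neither a clean no-primary slide nor bright sex bodies can decide it, since neither tests what else the primary binds.

Add peanut agglutinin at about 5 µg/mL to mark acrosomes, and acquire channels sequentially, with single-stain controls, at about 0.3 µm spacing. Begin with normal testis, looking through individual planes and orthogonal views for γH2AX that traces the cap or ridge. Avoid projections. At stages with overlap, score the DAPI mask minus an acrosome mask dilated to cover the measured blur, and compare each animal's result with and without masking. At stages without overlap, score the entire nucleus. Elongating spermatids have real γH2AX from chromatin remodeling, so compare warmed and sham cells at the same step.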